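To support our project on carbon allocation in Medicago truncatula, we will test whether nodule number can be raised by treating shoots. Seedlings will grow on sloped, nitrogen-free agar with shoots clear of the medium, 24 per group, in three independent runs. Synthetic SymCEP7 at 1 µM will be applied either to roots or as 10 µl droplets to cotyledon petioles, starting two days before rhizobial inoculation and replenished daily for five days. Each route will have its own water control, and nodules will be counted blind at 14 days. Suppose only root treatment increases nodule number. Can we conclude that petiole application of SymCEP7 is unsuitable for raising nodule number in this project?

We are counting nodules, which sit at the end of a long chain: peptide has to enter the plant, reach its receptor at an effective concentration and send a signal to the roots. A break anywhere gives us the same flat petiole result.

We can dismiss inactive peptide or unresponsive plants, because the root treatment worked. Timing is an unlikely culprit, since both routes share a schedule. With 72 plants per group over three runs, matched water controls and blind counts, we are also unlikely to miss an effect large enough to be useful. Nor is the shoot the wrong destination, as CEPs promote nodulation through the receptor CRA2 acting there.

That leaves how much peptide the receptor sees. Our roots take it up over a large absorbing surface and pass some unknown fraction into the xylem. Our petioles receive 10 pmol per droplet on a cuticle, where it concentrates as it dries. The same 1 µM could therefore produce very different internal doses. Too little might cross the cuticle. Alternatively, with entry so close to the shoot vasculature, we might deliver far too much, since peptide hormones often act at nanomolar levels and responses can fall away above an optimum. We are guessing that SymCEP7 could behave that way, but nothing in this design excludes it, and the root result cannot calibrate the petiole dose.

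Could we say that failure is failure for practical purposes? Only if the project were tied to 1 µM, and concentration is the easiest thing for us to change. A simple dilution might rescue the route.

So we would run a real risk of discarding a usable method, having shown only that one regimen failed. Let's give the petiole arm a concentration series, from about 0.1 nM to 10 µM, keep the root treatment as our positive control, and judge suitability across that range.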